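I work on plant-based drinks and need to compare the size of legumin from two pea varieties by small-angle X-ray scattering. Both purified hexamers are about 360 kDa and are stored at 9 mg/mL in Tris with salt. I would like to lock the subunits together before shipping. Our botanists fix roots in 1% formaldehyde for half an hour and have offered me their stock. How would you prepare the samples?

Order BS³ for this job. The root recipe can clump isolated protein in as little as 10 minutes, so an apparent difference between varieties could merely reflect how readily each clumps. With 1-10 mM BS³, scattering typically holds steady through an hour of reaction.

First exchange the legumin into phosphate near pH 7.4, keeping the salt, because Tris consumes the reagent. Add freshly dissolved BS³ to 1 mM. Multiplying that by 360 kDa and dividing by 9 mg/mL gives a 40-fold molar excess. Withdraw portions after 10, 30 and 45 minutes, and stop each with 30 mM Tris, pH 8. Use a denaturing gel to find the shortest adequate treatment.

Ship untreated legumin from both varieties and matching buffers too. Only a handful of proteins support this recipe, so verify it for yours by superimposing treated and untreated curves after buffer subtraction. Compare sizes only where treatment adds no intensity below about 0.5 nm⁻¹.

If BS³ is unobtainable, limit formaldehyde to 0.1% for 10-20 minutes and quench with 500 mM Tris, pH 8.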